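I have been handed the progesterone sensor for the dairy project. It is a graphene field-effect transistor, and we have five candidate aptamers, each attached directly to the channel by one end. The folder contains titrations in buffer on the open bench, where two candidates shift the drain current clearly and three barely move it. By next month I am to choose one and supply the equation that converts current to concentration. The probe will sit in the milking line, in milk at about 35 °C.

What does this transistor actually sense? Progesterone is neutral, so the signal comes mainly from charged DNA moving when it binds. That movement depends on the shape of the unbound aptamer, which depends on temperature. A strand could contract on binding at the bench, be already folded and bind silently when slightly warmer, and extend on binding in warm milk. The bench ranking could therefore give me the wrong candidate and the wrong direction. Zeroing the probe in the line would only remove an offset.

My plan is as follows.

1. I will test all five at 18, 21, 25, 30, 35 and 37 °C. The essential run is at 35 °C in milk with negligible background progesterone.
2. At each temperature I will let the baseline settle, then add rising concentrations, waiting about 15 minutes for each. I need triplicates and a nonbinding strand, and I will compare amplitudes only within a chip.
3. I will fit the signed current change to S = Smax·c/(K + c), where c is concentration and the plateau Smax may be negative. K is an apparent dissociation constant, so a solution value cannot replace it.
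4. I will keep any reproducible, dose-dependent responder, upward or downward, and drop only those silent at every usable temperature. The winner should have no silent window near the line's temperature range.
5. Below saturation I will report c = K·S/(Smax − S), with both parameters measured in milk at 35 °C.

Nonfaradaic impedance can show whether the layer's capacitance response reverses along with the current. For flat candidates, titration calorimetry at several temperatures can reveal binding, and a nearly constant binding enthalpy would suggest little shape change.

The evidence for reversal is narrow and comes from cortisol aptamers on polymer transistors. I cannot borrow their directions or windows for graphene, so my own temperature series must supply both.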